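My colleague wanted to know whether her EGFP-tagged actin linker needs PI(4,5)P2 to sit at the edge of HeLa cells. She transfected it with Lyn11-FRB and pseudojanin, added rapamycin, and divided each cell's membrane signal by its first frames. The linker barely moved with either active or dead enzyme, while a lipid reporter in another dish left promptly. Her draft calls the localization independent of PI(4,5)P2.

The draft needs a condition she never imaged, which is the linker without Lyn11-FRB. That anchor can lower a protein's membrane signal before any drug arrives, leaving less to release. Her dead control carries it too, and dividing by the first frames erases the loss. The reporter shows only that the enzyme worked.

She should prepare linker alone, linker plus anchor, the full mixture, and free EGFP, at equal expression, total DNA and time after transfection. From mean membrane intensity M and cytosolic intensity C, she should calculate 100 × M/(M + C) and compare the values directly. If the anchor pulls the linker toward free EGFP, her flat traces are inconclusive. Nobody yet knows how often this happens.

She should also test the negative result in anchor-free cells given constitutively active 5-phosphatase IV for roughly 14 hours, alongside inactive enzyme and linker alone. Parallel dishes should lose a PI(4,5)P2 reporter from the membrane and retain a phosphatidylserine reporter. Linker loss confined to active enzyme would support dependence, though prolonged depletion can act indirectly.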